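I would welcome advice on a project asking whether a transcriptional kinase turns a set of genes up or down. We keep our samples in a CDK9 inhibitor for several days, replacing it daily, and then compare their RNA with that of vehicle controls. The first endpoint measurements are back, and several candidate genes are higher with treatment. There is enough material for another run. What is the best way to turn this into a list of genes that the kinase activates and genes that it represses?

A list drawn up now could label genes as repressed by CDK9 when they actually need it. Over days, target phosphorylation can return despite fresh inhibitor, and a transcript that initially dropped can overshoot. Some transcripts rebound within a day even while phosphorylation stays down. The most valuable addition to your next run is therefore an early harvest of both RNA and protein.

1. Set up matched treated and vehicle samples for collection at roughly 2, 4 and 24 hours, then daily to your endpoint. If material is short, protect the first few hours and the final harvest.
2. Measure the candidate transcripts each time. Blot for RNA polymerase II phospho-Ser2, CDK9 and a loading control. Add total polymerase II if you have a suitable antibody, since otherwise less polymerase looks like less phosphorylation.
3. Divide normalised phospho-Ser2 in each treated sample by the value in its time-matched control. A drift back towards one suggests adaptation. More CDK9 protein would support that idea, but it does not rise in every system.
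4. Classify each gene from the earliest RNA collected while the ratio is clearly below one. A fall suggests that the kinase supports expression. Mark any later reversal as possible rebound, whatever the blot then shows.
5. Test the assignments genetically, because inhibitors often hit other kinases. Measure how much protein you remove, as a large drop in the kinase's mRNA can leave most of the protein in place.

Recovery has been documented in few settings, and its cause is unsettled, so let your own time course establish whether and when it occurs. A lasting phenotype cannot substitute for the blot, because damage can outlive inhibition.

Until then, label your present results as responses to prolonged treatment. Explain that activity may have returned and that the increases may be compensatory.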